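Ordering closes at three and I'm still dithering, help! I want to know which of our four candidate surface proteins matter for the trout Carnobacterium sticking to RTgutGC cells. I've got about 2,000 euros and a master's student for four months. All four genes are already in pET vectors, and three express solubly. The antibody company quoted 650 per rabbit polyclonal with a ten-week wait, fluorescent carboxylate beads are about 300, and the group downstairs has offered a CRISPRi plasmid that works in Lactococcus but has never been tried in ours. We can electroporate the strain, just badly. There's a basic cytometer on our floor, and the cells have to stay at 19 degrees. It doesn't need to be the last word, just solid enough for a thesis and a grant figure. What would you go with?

Order the beads and skip the antibodies. Three polyclonals would swallow your budget and arrive with only seven weeks left. Get fluorescent carboxylate beads of about 1 µm that suit your cytometer, plus EDC, sulfo-NHS, MES and nickel resin if your constructs are His-tagged.

Spend the first month purifying the three soluble proteins and coupling them in amine-free buffer, so no Tris. Use BSA and an unrelated tagged protein as controls, and check that coating is comparable. Start with 10, 30 and 100 beads per cell on monolayers for an hour at 19 degrees, then wash, detach and measure fluorescence. Three independent experiments plus microscopy should make a good figure.

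Next, test whether the positive proteins, at roughly 1 to 100 µg/ml, reduce attachment of live Carnobacterium. Beads show that a protein can bind, while competition supports the bacterium actually using it. Check first by anti-tag staining on the cytometer whether each also binds the bacteria, since it could then bridge them to the cells and mask inhibition or raise attachment. If one does, compete with a fragment that binds only the cells, running the full-length protein alongside.

Give the fourth protein one attempt with overnight induction at 16 to 18 degrees, and report it as untested if it stays insoluble. Accept the free CRISPRi plasmid, but limit it to a three-week side trial, continuing only if you get transformants and knockdown. Keep the remaining money for consumables and perhaps one antibody against the winner for the grant work.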